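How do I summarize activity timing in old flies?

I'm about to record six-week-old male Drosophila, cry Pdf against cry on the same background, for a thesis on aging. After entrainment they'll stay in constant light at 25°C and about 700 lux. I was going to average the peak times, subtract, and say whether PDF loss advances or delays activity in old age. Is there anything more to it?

Yes, you need a dim condition and a bright one. In young cry Pdf males, raising the intensity can turn an apparent delay of about six hours into a similar apparent advance, while cry controls stay nearly fixed. The evidence comes from young flies, so find out whether yours behave that way.

Run about 30 age-matched males per genotype at each of 30 and 1,000 lux simultaneously, checking lux and irradiance at the tubes. Follow five or six days of 12:12 light-dark with nine of constant light. Get individual cosine peaks from day two, in case rhythms fade, and rhythmicity and period from days three to nine.

Replace ordinary averages with circular means, and give scattered groups no phase. Wrap each mutant-minus-control difference with ((difference + 12) mod 24) − 12, leaving values near twelve hours without a direction.

When both intensities agree, your thesis can state that direction for the range. When they disagree, add levels in between and tabulate the shift at each.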